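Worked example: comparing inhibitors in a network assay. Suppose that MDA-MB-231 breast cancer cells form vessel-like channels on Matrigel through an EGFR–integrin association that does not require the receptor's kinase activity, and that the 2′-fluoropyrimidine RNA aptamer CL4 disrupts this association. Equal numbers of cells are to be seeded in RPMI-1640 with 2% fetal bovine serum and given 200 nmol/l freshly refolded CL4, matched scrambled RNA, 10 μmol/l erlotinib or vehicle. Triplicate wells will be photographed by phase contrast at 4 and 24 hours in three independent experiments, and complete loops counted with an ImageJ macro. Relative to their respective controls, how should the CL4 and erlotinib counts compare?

CL4 should give markedly fewer complete loops than scrambled RNA, whereas erlotinib should give about as many as vehicle. The difference should appear by 4 hours, as networks begin to form, and remain evident at 24 hours.

The reason is that the two agents act on different functions of EGFR. Erlotinib occupies the ATP site of the intracellular kinase domain. Because the association with integrin does not need kinase activity, even a thoroughly inhibited receptor can still support channel formation. CL4 binds the extracellular domain and disrupts the association itself, so the cells should remain in clumps or short, unconnected cords. Its 2′-fluoropyrimidines resist nucleases, helping it last in 2% serum.

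Could CL4 instead lower the count by killing cells? It would have to remove a substantial share of them before the network formed. That is unlikely within 4 hours for a receptor-binding aptamer at 200 nmol/l, since apoptosis following loss of growth factor signalling generally takes a day or more, and these KRAS-mutant cells depend little on EGFR for survival. Any general toxicity of the modified RNA would also be shared by the scrambled control. Cell death is therefore a poor explanation for an early loss of loops.

Expressed as a fraction of the matched control in each of the three experiments, the count should be well below 1 for CL4 and close to 1 for erlotinib.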